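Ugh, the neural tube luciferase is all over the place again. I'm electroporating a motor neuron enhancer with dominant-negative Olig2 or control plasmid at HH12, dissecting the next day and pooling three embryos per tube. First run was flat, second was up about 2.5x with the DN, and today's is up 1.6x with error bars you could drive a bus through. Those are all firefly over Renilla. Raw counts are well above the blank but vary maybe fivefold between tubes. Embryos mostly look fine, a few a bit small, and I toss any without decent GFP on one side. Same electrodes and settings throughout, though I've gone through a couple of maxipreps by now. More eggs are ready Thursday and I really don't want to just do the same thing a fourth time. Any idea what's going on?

My best bet is variable dorsoventral targeting. Your enhancer fires only in a small ventral domain, while Renilla reports every transfected cell, so a dorsal hit can have lovely GFP and a terrible ratio. Fivefold variation in raw counts is normal for electroporation.

In order, I'd consider these causes:

- You're hitting different numbers of motor neurons. Set the positive electrode slightly ventral, keep only embryos with GFP reaching the ventral tube, and dissect the same somite levels. Motor neurons are only starting to differentiate the next day, so small embryos can skew a pool. Stage-match them, and harvest at 48 hours if the enhancer is postmitotic.
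- The maxipreps differ. This would explain shifts between runs better than scatter within one. Check concentration, supercoiling and a diagnostic digest, then make one reporter, Renilla and GFP master mix and split it before adding equal amounts of DN or control.
- The DN is changing Renilla, through promoter effects or cell loss, which could inflate your ratio. If so, lower the DN dose or change the Renilla promoter.

Before Thursday, plot firefly against Renilla for every existing tube, marked by run, condition and prep. Scatter within a condition suggests targeting or staging, jumps that coincide with a new prep implicate the DNA, and consistently lower Renilla with the DN points to the normalizer.

On Thursday, alternate conditions as you electroporate and lyse embryos singly, about eight to ten per condition, since your counts probably allow it. Photograph the GFP first so you can see whether the ratio tracks ventral coverage. Add a minimal promoter control with and without DN if eggs allow, and analyze log ratios with run as a block. The increase may well be real, but these runs don't settle it. If it holds up and your DN is a repressor fusion, check that it clearly exceeds any rise in an active, Olig2-independent enhancer from another neural tube cell type, since such fusions may lift reporters broadly in a way a minimal promoter can miss.

If it's still noisy, switch to an enhancer-driven fluorescent reporter and score transfected ventral cells in sections stained for Isl1/2, which also shows whether the DN changes motor neuron numbers.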